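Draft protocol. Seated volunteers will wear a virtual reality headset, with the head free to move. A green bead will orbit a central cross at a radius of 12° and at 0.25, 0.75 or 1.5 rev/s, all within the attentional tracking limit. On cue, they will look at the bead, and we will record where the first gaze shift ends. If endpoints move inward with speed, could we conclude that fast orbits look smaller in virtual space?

Comments. The draft vouches for one faculty, attention, and then measures through another, gaze control. Whenever a judgement is read from an action, the action's own working range may be the narrower one.

Ordinary saccades to revolving targets fall short long before tracking fails. Nobody knows why, although saccade programming seems to be involved. Their gain, or amplitude over radius, would be about 0.85, 0.71 and 0.57 at your three rates. Head-free gaze may differ, but if it behaves similarly, you would get inward endpoints without any change in appearance, so the conclusion wouldn't follow.

1. Express the rates as linear speeds, which appear to govern the shortfall: 19, 57 and 113°/s.
2. Cap endpoint trials provisionally at 20°/s, for a gain near 0.85. That is 0.26 rev/s here, and half the radius would allow twice the rate.
3. Pilot stationary beads and speeds bracketing the cap in the headset, keeping short gaze shifts, and adjust the cap from the measured gain.
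4. Test apparent orbit size by perceptual report, with fixation held.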